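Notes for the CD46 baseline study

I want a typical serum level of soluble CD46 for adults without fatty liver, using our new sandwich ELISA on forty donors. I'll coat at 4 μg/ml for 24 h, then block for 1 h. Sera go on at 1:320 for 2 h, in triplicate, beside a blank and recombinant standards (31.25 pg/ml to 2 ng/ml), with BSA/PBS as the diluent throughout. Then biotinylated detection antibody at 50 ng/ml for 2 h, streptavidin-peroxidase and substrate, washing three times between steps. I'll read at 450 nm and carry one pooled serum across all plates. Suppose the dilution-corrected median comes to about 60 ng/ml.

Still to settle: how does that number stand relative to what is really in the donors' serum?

I'll start with what the well actually sees. A serum level of 60 ng/ml diluted 1:320 is about 190 pg/ml, six times the lowest standard and a tenth of the highest. For a protein of roughly 50 kDa, that is about 4 pM, or 0.4 fmol in 100 µl. Even if only a few percent of my coating antibody ends up bound and active, I have tens of femtomoles of capture sites. The detection antibody is roughly 300 pM, so neither reagent runs out. Binding may be incomplete at two hours, but standards and samples get the same time.

My main question is whether serum behaves differently from the BSA/PBS around the standards. Roughly 70 mg/ml of serum protein falls to 0.2 mg/ml, small beside a typical 10 mg/ml of BSA, so the two liquids are nearly alike. CD46 does bind C3b and C4b, which might mask an epitope. But even if all the C3 became C3b, it would be only about 20 nM after dilution, against roughly micromolar affinity, occupying a couple of percent of the CD46. Heterophilic antibodies could still inflate an occasional donor's reading, but they would have to affect many of the forty to move the median much.

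I also wonder whether recombinant and native CD46 respond equally, since their glycosylation and stalk regions can differ. Antibodies against the shared folded domains should recognize both, and nothing here suggests a mismatch, although the absolute scale depends on the standard's assigned concentration.

I would take 60 ng/ml as a fair estimate of the donors' true median, within ordinary ELISA calibration uncertainty and with no reason to expect a substantial bias in either direction. Running the pool at 1:160, 1:320 and 1:640 with a spike recovery would document that for the new assay.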